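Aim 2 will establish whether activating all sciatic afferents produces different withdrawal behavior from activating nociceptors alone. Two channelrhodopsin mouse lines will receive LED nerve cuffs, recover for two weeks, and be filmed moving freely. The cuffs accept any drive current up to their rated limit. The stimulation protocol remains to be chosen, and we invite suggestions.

The open choice includes how quickly the input arrives. Default on-off stimulation synchronizes its targets, which may make a mixed population act like a selective one.

With light on the skin, pulses can understate differences between such lines, possibly by bypassing inhibition from touch fibers. I suspect the same for cuffs, in which case this aim could return a false negative.

Please specify two waveforms, as lines that match under brief pulses may part under a slow rise. Counterbalance 100 ms pulses with at least seven linear 15 s ramps per mouse, ending each at withdrawal. Pilot a common peak for the cuff, aiming for 1–2 s responses in the faster line, and run the full ramp in opsin-negative mice to exclude heating. Name both median latency and within-mouse coefficient of variation as outcomes.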